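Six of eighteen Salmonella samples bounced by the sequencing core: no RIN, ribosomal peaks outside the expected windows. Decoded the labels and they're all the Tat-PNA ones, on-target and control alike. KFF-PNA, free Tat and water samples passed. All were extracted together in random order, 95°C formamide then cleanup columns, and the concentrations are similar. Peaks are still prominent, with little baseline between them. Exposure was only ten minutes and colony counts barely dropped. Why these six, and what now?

This is most likely an extraction artifact. Hot formamide lysis of Tat-PNA-treated Salmonella can shift 16S and 23S despite column cleanup, with targeting and control conjugates alike, and mild lysozyme lysis avoids it. Prominent peaks with a low baseline argue against degradation, and displaced peaks alone can prevent a RIN call.

The mechanism is uncertain, but conjugate may stay bound to the RNA. Tat is much more cationic than KFF, and the PNA could tighten its grip through short, imperfect pairing. That would explain why both conjugates fail while free Tat passes. Real rRNA damage is less likely after ten minutes with little killing.

I'd work through it in this order:

1. Ask the core for the raw traces and run positions. Check that the marker was assigned correctly, since a miscall shifts everything and may only need reanalysis. Compare against your water samples, because Salmonella 23S is naturally fragmented.

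2. Stop a fresh Tat-PNA treatment with RNAprotect Bacteria, split and pellet. Lyse half in formamide and half in TE (pH 8.0) with 0.5 mg/mL lysozyme for 5 minutes at room temperature, followed by 3.5 volumes of RLT. Bring both to 60% ethanol and purify on miRNeasy columns. Normal peaks with lysozyme confirm the artifact.

3. To test carryover, add Tat-PNA to an untreated pellet along with the formamide and extract as usual, beside an unspiked pellet. Try the full amount a culture received and a tenth of it. Reproducing the shift shows that it needs no living cells.

4. If the samples are hard to replace, try rescuing an aliquot. Use proteinase K at 200 µg/mL with 0.5% SDS for 30 minutes at 50°C, then acid phenol/chloroform and ethanol precipitation. Process a passing sample alongside. Restored peaks support carryover, although failure doesn't exclude it, as PNA and D-amino acid peptides resist proteases.

5. If lysozyme preps also shift, wash freshly treated cells quickly in cold buffer with 0.5 M NaCl to reduce surface-bound conjugate, and lyse directly in hot SDS/phenol. Pilot this with the spike control. Only if spiked samples then run normally while treated ones stay shifted would I pursue a biological cause.

Don't have the six sequenced as they are, since any bound conjugate could bias rRNA depletion and reverse transcription, mimicking a Tat-specific response. Whichever method works, redo all eighteen with it so that processing isn't confounded with treatment.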